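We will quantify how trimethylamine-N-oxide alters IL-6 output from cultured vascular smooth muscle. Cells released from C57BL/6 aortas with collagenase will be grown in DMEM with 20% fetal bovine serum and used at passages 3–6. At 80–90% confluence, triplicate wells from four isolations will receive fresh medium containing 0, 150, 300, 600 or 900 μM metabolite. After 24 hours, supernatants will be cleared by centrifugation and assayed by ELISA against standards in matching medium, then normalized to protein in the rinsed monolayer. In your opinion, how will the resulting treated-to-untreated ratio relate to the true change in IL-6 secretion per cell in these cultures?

The ratio should be a good estimate of the true fold change in IL-6 secretion per cell, averaged over the 24 hours, with no substantial bias expected in either direction.

Fresh medium starts every well from the same baseline, so the IL-6 collected reflects net release during treatment. Centrifugation removes cells and debris, and standards in matching medium account for the effect of 20% serum on the ELISA. Rinsing removes serum protein that would otherwise swamp the monolayer measurement, leaving a reasonable proxy for cell number. Near confluence, there is also limited room for the groups to diverge in growth within a day.

Could the higher doses kill cells and inflate the ratio? That would require enough death to strip protein from the monolayer after those cells had contributed IL-6, or to provoke the survivors into secreting more. However, trimethylamine-N-oxide is a fairly unreactive, protein-stabilizing osmolyte that many marine animals carry in their tissues at tens of millimolar or more. Your top dose adds only about 0.9 mOsm to a medium of over 300 mOsm per litre, a change of roughly 0.3%. Appreciable killing of serum-fed smooth muscle in 24 hours is therefore unlikely. Even a 5% loss of cells just before harvest would raise the normalized value by only about 5%.

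Average the triplicates, divide each dose by the untreated value from the same isolation and passage, and analyse the log ratios with the four isolations as your biological replicates. This pairing removes much of the baseline variation between preparations. A ratio of 2 can then be read as approximately twice as much IL-6 secreted per cell in these cultures.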